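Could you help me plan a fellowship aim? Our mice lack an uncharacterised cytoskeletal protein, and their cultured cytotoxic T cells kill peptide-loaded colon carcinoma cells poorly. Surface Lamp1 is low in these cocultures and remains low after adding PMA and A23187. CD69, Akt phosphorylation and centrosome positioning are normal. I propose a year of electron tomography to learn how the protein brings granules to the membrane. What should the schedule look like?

Make tomography conditional on a short investigation of adhesion. Your drugs bypass proximal TCR signalling, but cannot supply the integrin-dependent contact that strong secretion needs. A cell that fails to attach or pull can still signal and position its centrosome normally.

1. Begin with the comparison that matters most. Measure Lamp1 and CD69 at 90 minutes with no stimulus, drugs, loaded targets, and both. Start at 10 ng/mL PMA and 1 µM A23187, titrate the peptide, and include 10 µg/mL LFA-1-blocking antibody and an isotype control.

2. Subtract drugs-only Lamp1 from the combined value for each genotype. Selective loss of the remainder points towards contact. Reduced drugs-only Lamp1 points towards secretion, as long as wild-type cells respond clearly.

3. Mix differently dyed T cells and carcinoma cells 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Express double-positive flow events as a fraction of all T cell events. Tomography of existing pairs would miss a failure to pair.

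4. Stimulate with beads carrying peptide-MHC, with or without ICAM-1 on the same bead. Separate beads give no boost. A missing boost in the mutant implicates the LFA-1 pathway.

5. If integrins are implicated, measure binding by ICAM-1 adhesion and pulling with DNA tension probes. Cells can spread without pulling, although a distinct role for force is less certain than the need for contact.

6. Stain the carcinoma for ICAM-1. If it is absent, ineffective LFA-1 blockade leaves other integrins in play.

Results vary between laboratories, so use your wild-type cells to verify that this dependence holds in your system. Schedule tomography once contact proves intact. In the application, say that the protein is needed for efficient target-induced degranulation, that bypassing TCR signalling gives no rescue, and that the aim will distinguish adhesion, delivery and fusion.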